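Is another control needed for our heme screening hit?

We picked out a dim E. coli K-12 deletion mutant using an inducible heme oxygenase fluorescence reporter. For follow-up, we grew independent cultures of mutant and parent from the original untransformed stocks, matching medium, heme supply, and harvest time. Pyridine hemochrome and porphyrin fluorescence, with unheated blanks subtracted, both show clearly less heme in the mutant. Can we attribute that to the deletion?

Calculate the mutant-to-parent ratio from your follow-up cultures and use it as your result. For each assay, normalize heme to biomass, take the difference between the strains' mean log values, and calculate a confidence interval across independent cultures. Exponentiate to return to a ratio. If both intervals sit below one, you can report that the deletion lowers heme in this medium.

Extra controls become necessary when the confirming cultures still contain the reporter. Heme oxygenase destroys what it measures, and promoter leakage means it can be present without inducer. In that situation, a chemically verified shortage can turn into a surplus once the construct is absent.

Your follow-up began with untransformed stocks, so no reporter enzyme could have altered those cells. You also have agreement between two chemical methods, with the blank accounting for existing protoporphyrin. An inducer series or a leakage blot would add nothing needed for this claim. Present the fluorescence screen as the way you found the candidate, and the chemical measurements as the evidence for its phenotype.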